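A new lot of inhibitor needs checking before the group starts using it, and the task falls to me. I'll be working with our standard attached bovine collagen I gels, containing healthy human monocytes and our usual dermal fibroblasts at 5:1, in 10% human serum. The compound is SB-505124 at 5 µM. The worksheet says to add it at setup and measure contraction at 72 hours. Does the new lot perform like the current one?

These are the gels in which addition time can hide a drug's effect, so I should think before following the worksheet. The trouble arises with the JAK inhibitor tofacitinib. At 1 µM it strongly inhibits contraction when added at 24 hours, while gels dosed at setup still contract strongly. If I were checking that drug, or trying to exclude a pathway, I would want both addition times.

But my vial holds SB-505124, the TGF-β receptor inhibitor. At 5 µM in this model, it reduces contraction when added immediately and fails to do so when held back for a day. The worksheet already uses the effective schedule, and a delayed arm would tell me nothing useful about lot quality.

First, I'll dissolve both lots at the same stock concentration so that every well gets equal DMSO.

Second, I'll cast all the co-culture gels from one mixture, with replicate wells for vehicle, the current lot and the new lot. A few fibroblast-only gels will show how much contraction the monocytes add.

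Third, as soon as the gels set, I'll add medium containing vehicle or inhibitor, counting the gel volume so that the final concentration is 5 µM. I'll spread the treatments across the plate and take care not to dislodge the gels.

Fourth, at 72 hours I'll photograph the wells, measure areas with the labels hidden, and express each lot's contraction relative to vehicle. I'll also check viability, since dying cells would pull less too.

Finally, I'll compare the lots. If vehicle gels barely contract or the current lot does nothing, the run needs repeating. If only the new lot fails, I'll remake its stock and retest it. If both reduce contraction similarly with healthy cells, the new lot passes.

The worksheet can stay as written, and I'll dose at setup.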